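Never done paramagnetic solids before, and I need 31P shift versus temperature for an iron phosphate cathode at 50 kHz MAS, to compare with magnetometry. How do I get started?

Start with a rotor-synchronised Hahn echo, without CP or decoupling, on the lowest field available, since the anisotropy in hertz grows with field. Pack a 1.3 mm rotor with dry powder, in a glovebox if it has been cycled. Check first with a magnet for ferromagnetic impurities, which upset both spinning and magnetometry, and spin up gradually.

Calibrate pulses on a diamagnetic phosphate and reference to 85% phosphoric acid. Use a 90° pulse near 1 µs if the probe allows, one rotor period (20 µs) either side of the refocusing pulse, a 1 to 2 MHz window and a 50 ms recycle delay, checking that doubling it adds no signal. Expect a few thousand scans.

The signal will be far from zero, roughly 3700 ppm for LiFePO4 and 5800 ppm for olivine FePO4 near room temperature. For other phases, step the carrier by about 100 kHz, retuning each time, until you find it. Repeat at 45 kHz spinning to identify the isotropic line, which stays put if you compensate for the change in heating. If overlapping sidebands defeat this, try an adiabatic double echo for fuller excitation or aMAT to separate sites.

Temperature will be your main error, because friction at 50 kHz adds tens of kelvin and the shift can move around 10 ppm per kelvin. Calibrate with both the 79Br shift and T1 of KBr at three or more set points, at identical speed and gas flows. Near room temperature T1 is insensitive, and the two can disagree in offset and span, distorting your slope. This doesn't happen in every lab, so check yours against neat methanol in a sealed rotor (180 to 330 K). Adopt methanol's scale if either KBr method matches its span within 1 to 2 K. If no two agree, report the range of slopes.

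Then take eight to ten points across the calibrated range, waiting 10 to 15 minutes and retuning at each, and repeat the first to check for drift.

Finally, plot shift against molar susceptibility at matching true temperatures. A straight line gives the hyperfine coupling from its slope and the temperature-independent shift from its intercept. Measure susceptibility up to your highest NMR temperature, at several fields to remove any ferromagnetic contribution. This plot is more reliable than fitting a Weiss constant over your narrow NMR range.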